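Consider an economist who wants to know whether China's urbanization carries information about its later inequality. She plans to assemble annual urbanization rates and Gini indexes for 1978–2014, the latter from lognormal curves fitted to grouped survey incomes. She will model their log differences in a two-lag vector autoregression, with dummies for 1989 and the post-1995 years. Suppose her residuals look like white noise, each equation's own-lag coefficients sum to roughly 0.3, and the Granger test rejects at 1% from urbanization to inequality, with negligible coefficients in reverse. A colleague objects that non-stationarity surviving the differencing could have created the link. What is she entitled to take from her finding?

It helps to follow a single disturbance through her system. A jump in urbanization raises its level permanently, but her model sees only the growth rate, so what matters is whether that rate remembers the jump indefinitely. If it did, the own-lag coefficients would sum to about one. Hers sum to roughly 0.3, which for ordinary coefficient values means the disturbance fades within a few years. It passes into inequality growth and fades there too, and with negligible reverse coefficients there is no feedback loop to keep it alive.

The colleague's mechanism is real, but it would need the true persistence to be about 0.7 higher than she estimates. With some 34 usable observations, the standard error on that sum is roughly 0.2. Short samples and a step dummy do bias persistence downward, but probably by something like 0.1 to 0.2, which leaves a wide gap. A classic spurious regression also leaves strongly autocorrelated residuals. Her white residuals would not prove stationarity alone, since lags can absorb a unit root, but together with the small coefficients they make the objection unconvincing. The post-1995 dummy also absorbs a shift in average growth at that point.

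A separate possibility is that a reform moves people first and incomes later, so that urbanization leads without being the cause. That is quite plausible in China over this period, but it would leave urbanization informative, which is all she set out to ask.

She is entitled to conclude that, over 1978–2014, past urbanization growth helps predict growth in her estimated Gini beyond that series' own history, with no evidence of prediction in reverse. Leftover non-stationarity is an unlikely explanation. She should report this as in-sample Granger causality, which does not establish a structural effect or a long-run relationship between the levels.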